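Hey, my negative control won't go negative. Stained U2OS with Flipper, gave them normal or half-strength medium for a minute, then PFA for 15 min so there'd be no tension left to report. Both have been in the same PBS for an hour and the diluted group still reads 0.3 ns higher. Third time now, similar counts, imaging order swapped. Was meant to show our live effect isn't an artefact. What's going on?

Most likely the difference is real, and fixation isn't the negative control you hoped for. Cells stained alive and fixed while swollen can keep their longer Flipper lifetime, so you have probably taken a snapshot of the response. Flipper reports lipid packing, and crosslinked proteins may hold that packing in place, though the mechanism is uncertain. That neither validates nor disproves your live effect, but your pair would make a useful positive control for fixed samples. Compare them only with identically fixed cells, and don't convert the values to tension with a live calibration.

Check the direction, though. Hypotonic medium normally lengthens Flipper's lifetime in cells, so if your live shift is also upwards, a preserved difference fits well. The next possibility is that swollen cells respond differently to fixation, by blebbing or letting more dye reach internal membranes. Reanalyse your existing images with a tight plasma membrane mask, excluding blebs. If the gap disappears, it came from which membranes you were averaging. Three repeats with similar counts and swapped order make noise or drift unlikely, so I wouldn't repeat this or fix harder.

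The control I'd run is live reversal. Follow the same cells through normal medium, half-strength medium for a minute, and normal medium again for five to ten minutes. The lifetime should rise and return towards baseline, possibly with an undershoot. A dish fixed after that recovery should likewise read close to your fixed normal-medium group. Add a mock exchange with normal medium, and half-strength medium restored to its original osmolality with roughly 150 mM mannitol or sucrose. That last one is your proper negative, because it gives the same dilution with essentially no swelling. Normal medium plus 200 to 300 mM sucrose should push the lifetime down.

Keep temperature and Flipper concentration constant across exchanges, and match serum too, since it pulls dye out of membranes. If the osmotically matched control also shifts, look at those and pH first. If it stays flat and the hypotonic response reverses, you have good evidence for an osmotically driven packing change consistent with tension. Tether pulling would provide an independent mechanical check if you need one.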